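Around the bright cells of a root expressing mCherry, you may see a dim red halo. It looks like weak gene activity. Yet although this reporter is addressed to an internal compartment, some remains loose and passes through channels into cells that needn't have made any.

Or take a nuclear dye that marks where a drug entered living tissue. Wet the frozen sections and every nucleus may light up, probably because spare dye enters cells that are now leaky. Both pictures make the source look too large, because they include places the marker reached afterwards.

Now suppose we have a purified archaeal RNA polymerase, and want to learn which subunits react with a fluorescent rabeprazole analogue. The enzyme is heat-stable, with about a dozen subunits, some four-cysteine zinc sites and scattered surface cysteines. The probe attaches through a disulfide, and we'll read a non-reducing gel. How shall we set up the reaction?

Notice that we have a detachable marker surrounded by other places to land. Give it time, and destinations get mistaken for origins. Think of the zinc sites as our bright root cells, and the free thiols as those receptive nuclei. We should suspect that disulfide exchange will lengthen our target list while dimming its real members.

We can't photograph the original pattern, as we could with a dry section, so we close the route. Add N-ethylmaleimide first, because it caps free cysteines while zinc-bound ones largely survive to capture probe. The evidence for that benefit is narrow, and these sites might alkylate easily. So compare 0, 1, 10 and 50 mM for ten minutes, without reductants or chelators. Leave it in, label with 1 µM probe for 2.5 minutes, and add sample buffer immediately. Second-hand bands should fade as true ones sharpen. Take the lowest dose that achieves this.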